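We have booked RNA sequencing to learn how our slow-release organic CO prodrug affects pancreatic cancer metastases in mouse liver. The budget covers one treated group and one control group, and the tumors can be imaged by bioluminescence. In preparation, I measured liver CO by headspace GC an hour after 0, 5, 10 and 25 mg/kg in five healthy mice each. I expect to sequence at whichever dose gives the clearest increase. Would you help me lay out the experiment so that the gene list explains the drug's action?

Your gene list will depend most on the dose and the control, and I would not choose the dose from those readings. Untreated organs carry something like 8–9 pmol/mg of CO, varying by 1–2 between mice. A dose can restrain metastases without visibly shifting that total. Chasing the clearest increase favors your highest dose, where you may end up sequencing stress responses unrelated to the benefit.

Here is what I would do before using the booking.

1. Establish which doses healthy mice tolerate, and check carboxyhemoglobin. A low value does not mean a dose is inactive.
2. Treat mice bearing your liver metastases for two to four weeks, beginning with about six per group. Give each dose a comparator receiving the matching amount of CO-depleted product. Five mg/kg is a reasonable starting point, but little is known below it, so add a lower dose.
3. Run split and single weekly dosing side by side, keeping the weekly amount equal.
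4. Image every week. Fit log(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations with mouse as the cluster. Here d is the change in daily growth rate.
5. Decide before unblinding how much slowing would matter. Take the lowest tolerated dose that achieves it with the entire 95% interval for d below zero.
6. Confirm on liver sections and stain for nuclear SP1, treating that unvalidated marker as corroboration.

Then sequence metastases from the winning regimen against its depleted product, collected at the same interval after dosing. That contrast removes effects of the spent carrier.

You can still report liver CO, but five mice say little about a small change. By 16×(SD/difference)², resolving 1 pmol/mg at an SD of 1.5 needs about 36 per group. Experience across compounds and sampling times is sparse, so check whether it follows response in your own animals.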